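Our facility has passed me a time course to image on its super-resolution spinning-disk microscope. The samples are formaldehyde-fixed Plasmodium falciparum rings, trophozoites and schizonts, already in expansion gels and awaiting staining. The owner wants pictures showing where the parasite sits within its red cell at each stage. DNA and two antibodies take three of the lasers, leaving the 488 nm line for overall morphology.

These pictures need edges, so I'll apply DyLight 488 NHS ester at 10 µg/mL in 3% BSA/PBS for 2.5 hours. Having BSA in the dye solution brings out the host, parasite and nuclear membranes. The tempting choice of plain PBS, which avoids competing amines, picks out dense organelles instead, even after BSA blocking. That difference is set at the bench, whichever microscope follows. Because the effect is not widely tested, I'll stain offcuts of one gel each way and confirm the outlines in single spinning-disk planes before doing the series.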